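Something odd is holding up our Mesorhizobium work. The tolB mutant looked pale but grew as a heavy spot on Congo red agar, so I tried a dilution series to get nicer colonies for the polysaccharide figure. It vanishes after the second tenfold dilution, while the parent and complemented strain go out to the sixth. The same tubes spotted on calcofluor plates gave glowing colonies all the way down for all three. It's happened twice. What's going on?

Most likely Congo red is inhibiting or killing your mutant. TolB helps maintain the outer membrane, and mutants lacking it are commonly hypersensitive to dyes and detergents. A heavy spot can survive because the crowd of cells, dead ones included, binds dye and lowers each cell's exposure. Dilution removes that protection. The calcofluor plates show that the tubes held plenty of viable cells, and complementation ties the roughly 10,000-fold plating defect to tolB.

The main alternative is the base medium, if it differs between the two plates, since envelope mutants can also be sensitive to salt, low osmolarity or low divalent cations. To settle it, pour one batch of your Congo red base with no dye, your usual concentration, and a half, a quarter and a tenth of that. Spot 5 to 10 µl of each dilution of all three strains, matched for OD, and incubate a few extra days to catch slow colonies. Recovery without dye confirms Congo red sensitivity. If the mutant fails there too, switch to the calcofluor base.

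For the figure, use a dye concentration at which all three plate equally, provided the parent still stains. Otherwise, grow colonies without dye, flood with 0.1% Congo red for about 15 minutes and rinse gently, though mucoid colonies may lift. Your calcofluor plates are a ready fallback, photographed at identical exposure, bearing in mind that the dyes overlap in what they bind but aren't interchangeable.

I wouldn't yet interpret the pale spot as less polysaccharide, because stressed or dying cells can stain differently, and the glow suggests the mutant still makes some beta-linked polymer. Back up any such claim with an anthrone assay on ethanol-precipitated supernatant from dye-free cultures, normalised to cell protein. Work from the frozen stock, as growth on Congo red may select suppressors.

Do keep the dilution photographs. With a matched dye-free control, they would make a good panel supporting an envelope defect.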